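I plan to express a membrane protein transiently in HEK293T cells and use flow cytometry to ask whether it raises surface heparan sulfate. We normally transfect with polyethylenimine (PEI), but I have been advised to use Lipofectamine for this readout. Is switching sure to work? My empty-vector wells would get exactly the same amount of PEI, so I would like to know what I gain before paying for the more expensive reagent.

Yes, switching deals with this problem. In HEK293T cells, PEI transfection lowers surface heparan sulfate (HS) staining, whereas Lipofectamine leaves it at the untreated level. The point about Lipofectamine rests on bench observation, but the fix does not depend on knowing how PEI acts. PEI probably drives HS proteoglycans into the cell, or it may cover their chains, and leaving it out works in both cases.

Equal PEI in every well gives you equally lowered baselines. A protein that merely counteracts PEI will then beat every control without raising HS above normal. Ephrin-B1, for example, outstains mock with PEI and gives no increase with Lipofectamine, although it is expressed similarly with both.

Here is the procedure.

1. Transfect your construct and the empty vector with Lipofectamine, and leave some cells untreated to show the normal level.
2. Set aside separate samples to measure expression of your protein.
3. Suspend the cells for staining in PBS with 1% BSA.
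4. Incubate them with the anti-HS antibody 10E4 at 10 μg/mL for 30 minutes at 4 °C.
5. Wash and stain with FITC anti-mouse IgM. Include tubes that receive only this secondary antibody.
6. Analyze at least 20,000 viable cells per sample, and compare the test, mock and untreated signals.

If you also have PEI data at similar expression, an increase found only in those data depends on the reagent. With either reagent, the signal reports how much epitope the antibody can reach, so do not describe it as turnover.

Buy the Lipofectamine for this experiment, and report that your protein raises surface HS only if it beats mock in that PEI-free comparison.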